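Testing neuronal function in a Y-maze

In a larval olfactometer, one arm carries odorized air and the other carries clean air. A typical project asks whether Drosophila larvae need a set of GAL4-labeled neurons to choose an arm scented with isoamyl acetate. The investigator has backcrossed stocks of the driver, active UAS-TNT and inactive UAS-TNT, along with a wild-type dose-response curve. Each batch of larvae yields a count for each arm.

Set the odor level using larvae that carry active TNT but no driver. This strain can apparently respond weakly even at doses that saturate wild type, so an inactive-TNT comparison alone may mistake a stock defect for silencing. The evidence comes from one plate assay and needs checking in the maze.

Pilot each TNT line without the driver, plus driver with inactive TNT. Adopt the lowest concentration at which all three choose the odor reliably and similarly. Then run silenced larvae alongside them. A requirement at that dose needs significantly weaker preference than both driverless active TNT and driver with inactive TNT.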